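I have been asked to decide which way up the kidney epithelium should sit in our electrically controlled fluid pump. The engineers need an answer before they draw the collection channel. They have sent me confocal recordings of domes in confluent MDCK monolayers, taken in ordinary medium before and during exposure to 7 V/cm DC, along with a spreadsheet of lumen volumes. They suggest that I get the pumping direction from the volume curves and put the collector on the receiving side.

A quick answer could put the collector on the wrong side. Domes face basal side inward, so I would read shrinkage as basal-to-apical pumping. But the field also makes the sheet migrate, probably breaking dome rims, and domes that deflate can inflate once migration stops.

I need new recordings. I will titrate the PI3K inhibitor LY294002 on flat monolayers at 7 V/cm until velocity along the field is near zero, starting around 25 µM because 50 µM can reverse migration. I will remove silicone stencils, preincubate for an hour and keep the drug in the perfusate, running field and sham with and without it.

Then I will measure motion around every dome, set a cutoff from shams while blind to volume, and compare baseline-normalized volumes of stationary, treated domes between field and sham.

I expect filling. Since cysts with the opposite polarity also fill, flipping the epithelium may not control flow at all. That evidence rests on one cell line and one inhibitor, so the engineers should test both orientations before committing.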